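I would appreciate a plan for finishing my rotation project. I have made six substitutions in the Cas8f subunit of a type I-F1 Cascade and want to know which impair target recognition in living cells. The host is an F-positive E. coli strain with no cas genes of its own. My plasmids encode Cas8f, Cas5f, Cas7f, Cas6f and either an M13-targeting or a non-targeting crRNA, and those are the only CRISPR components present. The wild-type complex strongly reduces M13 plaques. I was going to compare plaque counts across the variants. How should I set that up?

Go ahead with the plaque comparison, using the non-targeting crRNA as your reference. M13 counts cause trouble when they are taken as evidence of degradation, because type I-F1 Cascade can block this phage by itself and conceal an inactive Cas2/3. Your cells contain no Cas2/3, and your question concerns recognition. Protection through binding is exactly what you want to measure.

1. Pair every variant, and wild type, with both crRNAs. Keep the same full-length, fully matched targeting spacer throughout, so that differences can be traced to Cas8f.

2. Grow the strains to similar density at 37 °C with identical induction and selection. Maintain the F factor, because M13 needs the pilus to enter.

3. Plate tenfold dilutions of one phage stock on each strain in soft agar containing inducer. Count plates with well-separated plaques, and note any change in plaque size or turbidity.

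4. For each variant, calculate efficiency of plating as the titre with the targeting crRNA divided by the titre with the non-targeting crRNA. This pairing corrects for general differences in susceptibility. Give a detection limit wherever you see no plaques.

5. Repeat with at least three independent cultures and compare the ratios on a log scale. A value near one means protection is lost. A value near wild type means the variant binds well enough to protect at this expression level, although it does not establish equal affinity.

6. For variants that lose protection, check that Cas8f accumulates and the complex assembles. A missing complex would also let the phage through.

Describe the outcome as target recognition in cells, measured by M13 suppression. Exactly how bound Cascade stops M13 has not been established, so avoid assigning the effect to a particular stage of infection.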